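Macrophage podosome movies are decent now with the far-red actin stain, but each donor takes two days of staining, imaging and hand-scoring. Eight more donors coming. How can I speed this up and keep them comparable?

Automate the scoring first. Segment cells with Cellpose, then detect and link podosome cores in Fiji's TrackMate, starting with a spot diameter of about 0.7 µm. Export density, lifetime and fraction of podosome-positive cells. Check these against hand-scored movies from two or three donors, then lock the settings and run everything in batch. If crowded cores defeat the detector, try ilastik.

Next, move to eight-well glass chambers with saved positions and hardware autofocus. A frame every 15 to 20 seconds for 20 minutes usually lets you cycle through several fields. If you only need counts and sizes, fix each donor and stain them all together with phalloidin.

For comparability, keep differentiation day, seeding density, serum lot and illumination constant, and aliquot one batch of stain. Stagger staining so every well gets the same incubation. Freezing monocytes lets you run two or three donors together, provided all are frozen alike. Include each donor's own control, and treat donors as your replicates.

If the stain is SiR-actin, it can stabilise actin and lengthen podosome lifetimes, and low doses aren't automatically safe. Before committing all eight donors, compare lifetimes at your current dose and a quarter of it. If they agree, keep your current protocol so the earlier donors remain comparable. If they differ, try the weaker-binding SiR-XActin (0.5 to 1 µM for about two hours, left in during imaging). It may behave differently in macrophages, so repeat the dose check, and don't pool lifetimes across probes.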